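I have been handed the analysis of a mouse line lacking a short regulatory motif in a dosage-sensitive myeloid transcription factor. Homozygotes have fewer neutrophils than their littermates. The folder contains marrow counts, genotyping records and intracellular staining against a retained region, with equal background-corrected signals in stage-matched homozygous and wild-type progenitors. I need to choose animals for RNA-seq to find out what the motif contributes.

The equal staining is what matters to me here. Losing a regulatory region sometimes pushes a factor to two or three times its normal abundance, letting quantity partly make up for weaker activity. In that case I would want the deletion over a null allele. These progenitors, however, contain the normal amount, measured at the same stage with an antibody that recognizes both forms. There is no surplus to mask anything, and removing a copy could introduce a shortage. I will sequence stage-matched progenitors from homozygotes and wild-type littermates.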